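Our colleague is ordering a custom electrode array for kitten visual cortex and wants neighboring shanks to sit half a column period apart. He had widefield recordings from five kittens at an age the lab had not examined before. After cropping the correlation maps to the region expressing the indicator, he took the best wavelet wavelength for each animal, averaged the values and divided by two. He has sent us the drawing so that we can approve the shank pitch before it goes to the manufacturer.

A cropped correlation map contains a spatial scale even when the cortex has none, because the crop has a size and edges. Wavelets can apparently fit that shape and return a believable column period. This pitch might therefore reflect how far the indicator spread.

Hold the order until he has done the following. For every kitten, keep the crop, replace all values inside it with one constant, and repeat the fit unchanged. Code that removes the mean needs a smooth, nonrepeating falloff with matched noise instead. Then subtract each artificial map's wavelength from the corresponding real one, test those differences across kittens, and give their confidence interval alongside both sets of values. The broadly filtered maps should also show recurring patches, with correlation falling and then recovering over distance.

Approve the pitch if the patches are there and the real wavelengths differ from the artificial ones. If either check fails, he has no established period to halve. Columns could still be hidden or happen to match the artificial value. Applying his crops to clearly modular maps will show whether regions this small can recover a known spacing.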